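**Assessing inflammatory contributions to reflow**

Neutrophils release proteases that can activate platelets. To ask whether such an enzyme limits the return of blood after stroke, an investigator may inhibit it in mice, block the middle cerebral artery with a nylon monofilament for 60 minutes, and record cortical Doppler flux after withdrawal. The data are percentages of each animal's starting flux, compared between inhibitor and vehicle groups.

The model must leave thrombosis for the inhibitor to act on. With untreated nylon, roughly four-fifths of flow can return spontaneously, making a relevant enzyme seem unimportant. Therefore, give the heat-blunted tip a platelet-activating surface: immerse it repeatedly in fibrillar collagen at 1 mg/ml and air-dry it, depositing about 5 µg as judged by batch weighing. Expect something like two-thirds of flow to remain missing, a deficit that treatment can reduce. Because this estimate is tentative, verify it in control animals against equally thick uncoated filaments before testing the inhibitor.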